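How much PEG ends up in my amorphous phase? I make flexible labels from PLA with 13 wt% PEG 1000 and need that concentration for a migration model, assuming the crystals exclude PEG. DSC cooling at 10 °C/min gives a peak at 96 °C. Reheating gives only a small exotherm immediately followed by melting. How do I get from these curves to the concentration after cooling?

Use w = 0.13/(1 − 0.87X), where X is PLA crystallinity, but choose X's reference enthalpy carefully. Your curves resemble α′, yet PEG permits α below 100 °C, and that exotherm can arise from α′ formed unobtrusively while reheating. Assuming α′ would exaggerate X by about 30%, raising w too.

Provisionally assign α to cooling. Integrate that run's specific heat above the liquid baseline from the melt, and divide by the actual PLA fraction to get H. Then X is the maximum of H/(45.7 + 0.74T − 0.0011T²), with T in °C. Verify by diffraction, since the form is inferred at your composition.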